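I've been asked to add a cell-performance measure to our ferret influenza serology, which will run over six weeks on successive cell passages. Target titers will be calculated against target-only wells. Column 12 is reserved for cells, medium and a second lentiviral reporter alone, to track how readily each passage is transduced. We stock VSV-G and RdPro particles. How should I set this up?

A benchmark is useful only if it ignores influences other than the one it tracks. If test samples also push it around, their effects get mistaken for changes in the system. Ferret work brings that to mind, because these sera can neutralize VSV-G even after heat and receptor-destroying enzyme. For a control incubated with ferret serum, I'd start with RdPro and validate it.

But neutralization needs contact, and column 12 receives no ferret serum. Nothing in those samples can lower its signal and make a healthy passage look poor.

Ordinary VSV-G will do. I'll thaw a single-use aliquot from the same lot for each run, add a fixed dose within the linear range to column 12, subtract background, and chart the mean against passage number.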